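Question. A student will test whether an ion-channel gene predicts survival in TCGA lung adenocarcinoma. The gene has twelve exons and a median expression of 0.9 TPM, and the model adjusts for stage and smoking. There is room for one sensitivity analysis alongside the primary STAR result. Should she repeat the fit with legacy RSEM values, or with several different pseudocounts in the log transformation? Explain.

Model answer. One option changes how the measurements were produced, while the other reuses them. Checks that share a starting point tend to agree even when that starting point determines the answer. A bead bearing opposing molecular motors can pull the same way many times, probably because only one patch touches its track, and then reverse after being lifted and replaced.

Changing pseudocounts leaves the bead where it is, since every patient keeps the same rank. She could therefore claim robustness for a result that another pipeline would strengthen or erase.

She should use RSEM. For a gene this weakly expressed, the two quantifications can correlate at just 0.4 or so and support different conclusions, probably owing to annotation and read assignment. She should match primary tumours by patient, then calculate correlations and the fraction on the same side of the median, remembering that chance gives half. After standardizing each source, she should fit Cox models with identical patients and covariates. Her report should give the agreement and both per-standard-deviation hazard ratios with intervals, keeping STAR primary even if RSEM looks more impressive.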